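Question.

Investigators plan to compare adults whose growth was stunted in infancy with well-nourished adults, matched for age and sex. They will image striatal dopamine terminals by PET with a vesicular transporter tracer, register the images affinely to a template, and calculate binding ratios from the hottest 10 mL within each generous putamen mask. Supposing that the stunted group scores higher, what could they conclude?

Model answer. The obvious worry is that dopamine terminals decline with age, but the groups are matched for it.

They are not matched for physical size, and a derived score can respond to the structure of a specimen as well as to its substance. Groups built differently then appear to differ in the intended property. Heat-set legume gels containing calcium, for example, can test soft without a weaker protein network, probably because they contain air pockets.

Early stunting tends to leave a smaller head. Because striatal volume varies roughly as intracranial volume^0.4, affine registration gives such heads disproportionately large striata. A fixed 10 mL then captures only the most intense part. This is known to inflate ratios in dopamine transporter SPECT, and the geometry makes it a reasonable suspicion with this tracer. A higher score would therefore not establish a compensatory increase in terminals.

The investigators should obtain each scan's native-to-template affine determinant, DET, and see whether ratios rise with it among controls. They should then repeat the analysis using the hottest 10 mL × DET^0.6, converted to a voxel count, and check that this slope weakens. The exponent comes from older adults and may not suit people with restricted early growth, so they should claim higher binding only if the difference also holds between participants of similar DET.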